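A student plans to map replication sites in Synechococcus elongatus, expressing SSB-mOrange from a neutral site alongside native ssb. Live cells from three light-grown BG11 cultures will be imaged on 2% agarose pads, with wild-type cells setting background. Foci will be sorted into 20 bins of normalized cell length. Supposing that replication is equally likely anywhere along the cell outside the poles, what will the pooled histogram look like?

Let's imagine that we get a misleading histogram even though the wild-type background looks fine. What could that control have missed? The obvious candidate is the fusion, because wild-type cells cannot tell us whether an orange spot is a replication fork. SSB recruits partners through its C-terminal tail, and a tag can hinder that or encourage aggregates.

Here, though, native SSB remains available to supply functional tails in mixed tetramers, and the fusion retains the DNA-binding domain that takes it to forks. To reshape the histogram, a substantial share of foci would have to be aggregates or repair sites concentrated at particular positions. That is unlikely with modest expression and normal growth. Persistent bright polar spots, or foci that remain after prolonged darkness has stopped replication, would be the warning signs.

We might also lose foci against thylakoid pigment fluorescence. But the thylakoids run along the cell's length, so this should mainly reduce sensitivity throughout, without carving out a peak or trough. The wild-type images let us check that.

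Finally, could pooling create a pattern? S. elongatus carries several chromosome copies spread along the cell, and they replicate asynchronously, so we have no built-in midcell or quarter-cell position. A uniform distribution stays uniform when we rescale it. Only the edges change, because a polar zone of roughly 0.3 to 0.5 micrometres occupies a larger fraction of a short cell than of a long one.

We should therefore see a broad, roughly flat plateau, falling away over about the outer two or three bins at each end. If about 16 bins are effectively occupied, each central bin will hold roughly 6% of the foci. The shoulders will be rounded by variation in cell length, with no reproducible peak at midcell or the quarters.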